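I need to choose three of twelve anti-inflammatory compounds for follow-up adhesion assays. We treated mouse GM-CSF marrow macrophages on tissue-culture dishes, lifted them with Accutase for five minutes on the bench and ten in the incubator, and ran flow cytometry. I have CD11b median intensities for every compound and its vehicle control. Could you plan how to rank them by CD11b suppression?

Treat any ranking from these files as provisional. The incubator step can lower CD11b staining, probably through cleavage, and compounds that alter spreading could change how much is lost. Dividing by vehicle would then leave a harvest effect mixed into each score.

1. Repeat the treatments on the same dish type. After a calcium- and magnesium-free PBS rinse, give exactly ten minutes of Accutase entirely at room temperature. This is the change that matters most.
2. Pipette released cells into chilled medium containing 10% serum. Many will stay behind, so scrape them gently into cold PBS and pool both portions before washing and staining with antibodies and a viability dye.
3. For vehicle and the leading compounds, also scrape duplicate dishes after 15 minutes of EDTA on ice. The size of the enzyme effect is not well established, so calculate your own Accutase-to-EDTA intensity ratios in matching live gates. If they sit below one beyond replicate noise, digest more briefly or adopt EDTA. Compare viability and subsets as well.
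4. Using the validated harvest, calculate suppression as 1 − (compound intensity/vehicle intensity) for each mouse, average across mice, and advance the top three that preserve viability.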